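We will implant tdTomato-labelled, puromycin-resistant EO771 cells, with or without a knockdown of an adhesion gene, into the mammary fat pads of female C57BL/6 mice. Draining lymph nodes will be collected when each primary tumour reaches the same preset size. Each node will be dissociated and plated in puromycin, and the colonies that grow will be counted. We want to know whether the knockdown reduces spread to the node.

The primary outcome will be the number of drug-resistant colonies per node, with the mouse as the unit of analysis.

In this model, tumour-derived tdTomato accumulates on follicular dendritic cells in draining nodes, and sinus macrophages also contain it. That matters when burden is read from fluorescence, because host cells then add to the apparent metastasis. Our outcome, however, depends on growth in puromycin. Transferred protein and debris cannot form colonies, and a host cell holding the reporter has not gained heritable resistance. No exclusion of follicular signal is needed.

We will plate the same fraction of every node and use identical selection and growth times. Both tumour lines will be plated alone to check that they form colonies with similar efficiency, and nodes from tumour-free mice will confirm that selection kills host cells. A scorer unaware of group will count the plates, and time since implantation will be recorded.

We will compare colony counts directly between groups and report the proportion of mice with any colonies as a secondary outcome.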